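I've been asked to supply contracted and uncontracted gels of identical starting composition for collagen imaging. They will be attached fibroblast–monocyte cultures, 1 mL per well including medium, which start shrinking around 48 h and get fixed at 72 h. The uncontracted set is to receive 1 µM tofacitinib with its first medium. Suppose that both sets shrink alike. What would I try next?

The recipe acts on the first morning to prevent something two days away. Cells can change a good deal over such a gap, as can the signals between them, and a treatment that is useless at one stage may work at another. Failure would therefore count against the schedule before it counted against the compound.

For this co-culture, the direction is known even though the explanation isn't. An opening dose of tofacitinib lets contraction proceed, while the same dose a day later mostly stops it. If I abandoned the drug, I'd be discarding a workable way to make my specimens. Topping it up daily is tempting, but that assumes it simply fades, when early exposure might instead alter the cells.

So I'd leave one set free of drug for 24 h, then pipette 10 µL of 100 µM tofacitinib into the medium already there, preserving what the cells have secreted. I'd run it beside early-dose and matched vehicle gels, scan daily, and confirm that shrinkage hadn't started before dosing. My fallback would be the TGF-β receptor inhibitor SB-505124 at 5 µM, which needs the opposite schedule: it must go in at 0 h, because 24 h is too late.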